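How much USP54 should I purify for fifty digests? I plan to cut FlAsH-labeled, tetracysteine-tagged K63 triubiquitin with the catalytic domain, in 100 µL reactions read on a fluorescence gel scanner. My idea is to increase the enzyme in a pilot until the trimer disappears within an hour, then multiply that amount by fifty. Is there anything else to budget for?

Check the substrate before you multiply, because that pilot can inflate your estimate. The USP54 catalytic domain cuts K63 triubiquitin more slowly after FlAsH labeling, possibly through interference from the bound dye. You could end up purifying extra protein just to compensate for the label.

Make the pilot a Coomassie time course with three substrates in parallel: your FlAsH chains, tagged chains without dye, and native chains. Give each 3 µM substrate and 300 nM enzyme in the same buffer. Similar rates mean you can keep your stock. If the FlAsH reaction trails, move to purified chains carrying TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin. USP54 accepts these, but repeat the pilot with them before adjusting the dose.

The amount you need is the number of digests × volume × enzyme concentration. If 300 nM gives enough cleavage in your hour, that is 50 × 100 µL × 300 nM, or 1.5 nmol, plus controls and handling losses. Make a small batch for the pilot now, and size the main preparation on the substrate that passes.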